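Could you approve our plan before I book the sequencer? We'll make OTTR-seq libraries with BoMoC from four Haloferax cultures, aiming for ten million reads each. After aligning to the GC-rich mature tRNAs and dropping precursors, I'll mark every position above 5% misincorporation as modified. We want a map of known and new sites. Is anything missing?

You're giving thousands of ordinary positions a chance to qualify, without knowing how often they do. Small error rates then add up to many false discoveries. Ecologists see this when accepting every call or dropping as proof of residence makes vacant plots seem occupied.

Your vacant plots are unmodified G and C positions. With this protocol they often exceed 5%, so many of your new sites could be background. Neither four cultures nor a significance test will remove errors that are systematic.

Change the calling rule, then book. Test each site against the 75th percentile of rates for its reference base. Reserve high confidence for adjusted p < 0.05 together with misincorporation above 10% at G/C or above 5% at A/U. Show the other significant sites separately as moderate-confidence.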